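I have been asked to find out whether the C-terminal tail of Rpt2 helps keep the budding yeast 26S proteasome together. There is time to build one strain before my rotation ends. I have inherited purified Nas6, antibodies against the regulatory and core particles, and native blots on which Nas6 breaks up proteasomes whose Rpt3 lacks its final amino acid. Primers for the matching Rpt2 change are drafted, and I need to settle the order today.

Blots like these arise because Nas6 dissociates proteasomes with a weakened interface and spares normal ones. Losing one residue weakens Rpt3 docking enough to show, but the same cut in Rpt2 gives no detectable response, although that tail contributes. Copying the design could therefore mislead me.

I will redraft the primers to remove all three residues of the HbYX motif, which still leaves enough 26S to assay. Then I will titrate Nas6 into ATP-containing extracts beside wild type, looking for fewer doubly capped particles and more free regulatory particle. I should expect a smaller shift than with Rpt3.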